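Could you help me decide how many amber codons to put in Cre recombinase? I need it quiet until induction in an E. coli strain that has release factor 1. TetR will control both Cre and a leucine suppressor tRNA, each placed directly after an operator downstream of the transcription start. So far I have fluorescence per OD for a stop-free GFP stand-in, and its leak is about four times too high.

First redesign the tRNA cassette so that a hammerhead ribozyme cleaves exactly at the mature tRNA's 5′ boundary. As drawn, the suppressor carries transcribed operator RNA, which can inactivate it despite the cell's RNase P. Every amber variant could then look beautifully tight and never turn on.

Build promoter and operator, hammerhead, tRNA, processable trailer and terminator, in that order. The ribozyme's 5′ arm should pair with the tRNA's opening bases, and no extra nucleotide should separate ribozyme from tRNA. I would not rely on a native leader, which is untested for this job.

Your promoter may behave differently from the lactate promoter behind this advice. Check induced and uninduced amber GFP with working, inactive and omitted ribozymes, using a constitutive suppressor as the positive control.

Once suppression works, replace one, two or three GFP leucine codons with amber. As a starting estimate, expect severalfold less leak and about half the output. Divide stop-free uninduced signal by each variant's to get leak reduction, and each variant's induced signal by the stop-free value to get retention. Take the fewest stops giving fourfold reduction, then confirm with Cre itself.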